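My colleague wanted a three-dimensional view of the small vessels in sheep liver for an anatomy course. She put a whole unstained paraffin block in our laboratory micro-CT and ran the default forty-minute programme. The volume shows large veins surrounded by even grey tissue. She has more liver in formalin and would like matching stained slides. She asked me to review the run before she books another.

This run does not establish what wax can deliver. Tissue and paraffin differ little in density, so a quick scan of a wide block buries fine boundaries in noise. She should first punch a narrow core, scan for many hours, correct drift and apply phase retrieval. Cellular detail is possible, but success varies between laboratories and liver can be stubborn. Sections from that core will show what the scan misses.

Should sinusoids remain invisible, I would freeze-dry her reserve tissue unstained, since air roughly triples the density step. She should acidify it with acetic acid, wash in phosphate-buffered saline and then ultrapure water, dehydrate in ethanol, snap-freeze, and lyophilise in an ethanol-compatible machine. After scanning it dry in a rigid, closed mount, she can rehydrate and embed it for H&E and immunostaining.

Her students should know that dried pieces largely keep their architecture but may retain only 30% of their volume, or two-thirds of their length. The thin supporting evidence concerns human liver, so she should check dimensions and staining against adjacent, routinely processed sheep tissue.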